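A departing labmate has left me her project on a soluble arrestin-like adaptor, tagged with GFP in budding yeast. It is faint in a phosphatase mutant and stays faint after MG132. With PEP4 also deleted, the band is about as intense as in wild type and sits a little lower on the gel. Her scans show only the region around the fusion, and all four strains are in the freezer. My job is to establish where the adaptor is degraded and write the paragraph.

The rescued band runs lower. Simply preventing digestion should preserve the protein that was headed for destruction, yet this looks like a different form. It could be less phosphorylated, or it could be clipped. Perhaps losing Pep4 disturbs amino acid supply and TORC1 enough that the adaptor never receives its degradation mark. That idea is unproven, but it means I cannot infer a location from the strength of the rescue.

Microscopy matters most, so I will start there. I'll label vacuoles with CMAC in the parent, each single deletion and the double, then score the two compartments separately. A bright cytoplasm around dark vacuoles in the double would undercut direct degradation.

I also need whole membranes blotted. If the phosphatase mutant sends the adaptor to the vacuole, the durable GFP portion should light up the lumen and appear near 27 kDa. Free GFP divided by free plus full-length signal should be higher than in the parent and should collapse without Pep4. Mup1-GFP cells given methionine will show whether my assay works.

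For the shift, I'll split each extract and treat half with phosphatase. If the upper forms drop to the position of the rescued band, PEP4 deletion has probably reduced phosphorylation, pointing upstream of proteolysis.

I'll plot individual cells from several separate cultures, in case a bright minority accounts for the recovery.

Her MG132 result needs a known proteasome substrate as a control. After that I'll do a cycloheximide chase in the double, adding proteasome inhibition if the adaptor still decays. Since cycloheximide stimulates TORC1, I need drug-free levels for comparison.

My paragraph will name the vacuole only if the adaptor collects there and yields GFP through Pep4. Should it prove cytoplasmic, I'll write that its loss needs vacuolar protease function, possibly indirectly, and that the site remains undetermined.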